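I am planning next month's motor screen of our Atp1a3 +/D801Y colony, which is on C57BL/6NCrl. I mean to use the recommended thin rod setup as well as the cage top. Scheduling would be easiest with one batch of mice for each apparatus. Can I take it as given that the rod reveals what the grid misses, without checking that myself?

I can expect similar grid times and much earlier mutant falls from the rod. The task as a whole is the likely reason, but that isn't established, and separate batches would confound task with animals. Testing the same mice will settle it.

I also need grid video, since these mutants move less and sometimes hook their hind paws and wrap their tails, which probably helps them hang on.

I'll put every mutant and wild type through both the grid and the full 3 mm rod setup, rested and in balanced order. Earlier rod falls will go down as a motor deficit, with no claim of weakness.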